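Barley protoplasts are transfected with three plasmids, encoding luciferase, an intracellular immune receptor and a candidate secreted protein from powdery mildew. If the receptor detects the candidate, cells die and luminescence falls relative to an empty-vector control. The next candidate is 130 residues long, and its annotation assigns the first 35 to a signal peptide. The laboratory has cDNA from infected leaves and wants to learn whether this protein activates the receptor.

Luminescence reports recognition only when enough protein reaches the receptor with its recognised features intact. A bright well can therefore reflect either an unrecognised effector or an unsuitable construct.

Keeping the signal peptide may route the protein into secretion, away from the receptor. Some effectors still trigger a response in this form, but others do not. Removing the peptide addresses that problem, yet its boundary is only a prediction. An overshoot of just a few residues may destabilise the protein or remove part of what is recognised. These risks pull in opposite directions, and a single construct cannot cover both. It follows that the starting position must be varied.

1. Obtain the whole spliced coding sequence, from native start to stop, so that every version can be made by PCR.

2. Compare at least two cleavage predictors. Doubt the boundary if they disagree or it lies beyond about residue 30, as it does here.

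3. Build the full-length form, the predicted mature form and intermediate deletions five or six residues apart, beginning near 20. Here, remove 0, 20, 25, 30 and 35 residues, and add any alternative predicted site.

4. Since k residues occupy 3k nucleotides, put a new start codon before nucleotide 3k + 1. The four truncations resume at nucleotides 61, 76, 91 and 106 and retain the native stop.

5. Express all versions from the same vector, with and without the receptor, alongside a known recognised pair.

A reproducible, receptor-dependent loss of light with any version is evidence of recognition. If the full-length form works better than the 35-residue deletion, suspect that the deletion went too far. Where possible, follow up negatives in resistant and susceptible barley.

The spacing draws on very limited experience in leaf assays, so adjust it as your results require. An active construct does not reveal where the fungus cleaves its protein.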